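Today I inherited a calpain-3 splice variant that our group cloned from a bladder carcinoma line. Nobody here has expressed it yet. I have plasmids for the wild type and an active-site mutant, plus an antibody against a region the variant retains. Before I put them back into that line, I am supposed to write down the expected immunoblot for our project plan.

I can subtract only self-cleavage from the mutant lane. This variant may autolyze more slowly than muscle calpain-3, and bladder cell proteases may cut both constructs. I will therefore sketch two outcomes, one with a largely intact mutant and one with comparable full-length bands and matching fragments, as expected for hMp84 in melanoma cells.

To decide, I will run both beside empty vector at matched times and compare fragments / (fragments + full-length). Vanishing fragments implicate the construct's activity, an unchanged fraction suggests other enzymes, and a partial drop suggests both. Confirming inactivity needs a separate substrate assay.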